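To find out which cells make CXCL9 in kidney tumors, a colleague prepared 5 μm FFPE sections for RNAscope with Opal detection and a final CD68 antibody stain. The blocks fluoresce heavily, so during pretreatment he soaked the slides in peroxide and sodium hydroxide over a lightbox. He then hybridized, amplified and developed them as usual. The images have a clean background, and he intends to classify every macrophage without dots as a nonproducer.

Those negative calls are unsafe, because the sections met alkaline peroxide before the probes had bound. That order impairs staining, presumably by breaking down RNA, so a cell without dots may still have expressed CXCL9.

He should repeat the assay on new sections and move the bleach to the gap between AMP3 and the first HRP reagent. The finished amplification trees tolerate it well enough to yield spots, and the vulnerable dyes come afterward.

Pretreatment stays standard, including the kit's peroxide block. Following hybridization and AMP1–3, he should rinse in PBS and lay the slides in freshly mixed 4.5% hydrogen peroxide with 24 mM NaOH in PBS, over a white lightbox for 30 minutes. After thorough washing in sterile deionized water and then wash buffer, he can develop each channel and stain CD68.

This timing rests on limited observation and may still lose signal. He should first check PPIB and dapB on neighboring sections, bleached and unbleached, at matched exposures, and reduce the bleaching time if PPIB counts decline.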